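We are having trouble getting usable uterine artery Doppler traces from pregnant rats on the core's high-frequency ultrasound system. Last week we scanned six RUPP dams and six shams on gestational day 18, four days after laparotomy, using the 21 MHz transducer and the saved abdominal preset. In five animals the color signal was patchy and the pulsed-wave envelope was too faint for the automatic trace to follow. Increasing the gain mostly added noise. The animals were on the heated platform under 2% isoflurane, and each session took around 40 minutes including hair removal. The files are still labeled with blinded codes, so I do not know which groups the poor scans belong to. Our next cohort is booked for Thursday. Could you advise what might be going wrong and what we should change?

My best bet is the abdominal preset, which may filter out slow flow in such a small artery. Start with the wall filter near minimum, a small color box and a color scale around 10 to 20 cm/s. Find the artery beside the bladder, set the focus there, use a 0.3 to 0.5 mm gate at under 60 degrees, and adjust the pulsed-wave scale separately. Try a 30 to 40 MHz transducer if the vessel is within about a centimeter.

Next, suspect shadowing from the incision, clips or trapped air. If the grayscale image is also poor, use plenty of warm gel and approach from the side with minimal pressure.

If traces fade during the session, suspect cooling or anesthetic depth. Remove hair the day before, use about 1.5% isoflurane as tolerated, keep rectal temperature at 37°C and aim for 20 minutes.

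RUPP itself may also weaken the signal, so excluding faint scans could bias your results. Trace three to five cycles manually where the envelope is visible, finalize quality scores, then have a colleague check whether failures cluster by group.

Before Thursday, book half an hour with the core staff and one pregnant rat, and save the working settings for both groups.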